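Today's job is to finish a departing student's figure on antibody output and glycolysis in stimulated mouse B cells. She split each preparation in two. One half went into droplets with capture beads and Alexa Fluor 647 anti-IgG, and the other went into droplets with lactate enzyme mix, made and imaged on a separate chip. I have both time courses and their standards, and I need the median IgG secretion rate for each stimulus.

I would worry about dye destruction if live B cells, this probe and the lactate mix occupied the same droplets, because faded cells become unmeasurable and the remainder is biased. Her split kept the mix away from the probe, so that cause is absent.

I will proceed normally: select single-cell droplets, convert bead-to-droplet ratios to concentrations with her standards, and multiply each slope over time by droplet volume. Then I will report the median among detectable secretors for each stimulus, alongside their frequency. Lactate gets its own panel, and no extra runs are needed.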